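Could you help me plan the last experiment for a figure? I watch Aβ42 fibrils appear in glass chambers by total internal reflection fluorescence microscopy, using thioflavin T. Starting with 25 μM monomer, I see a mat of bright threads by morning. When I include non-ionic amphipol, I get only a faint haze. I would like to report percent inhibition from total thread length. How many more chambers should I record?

Hold off on more chambers, because your microscope detects only threads that bind dye. With amphipol present from the monomer stage, Aβ42 can make numerous fibrils that remain nearly dark. Polymer may cover their binding grooves, though this is unproven and the evidence covers few conditions. Darkness also results when amphipol captures detergent-grown oligomers and no fibrils form, so your haze could mean opposite things.

Once the control has grown threads, sample both mixtures, including material resuspended from the glass, for negative-stain electron microscopy. Try about 15 μM peptide, a one-minute adsorption on glow-discharged carbon, and 0.75% uranyl formate. Survey several fields, and prepare an amphipol-only grid so you can recognize its particles.

If fibrils are common, your thread lengths are undercounts. If they are absent, suppression is plausible, and size exclusion chromatography with limited proteolysis can identify what remains.

For the figure's number, pellet parallel tube reactions and calculate the sedimented fraction as 1 − (supernatant concentration / total concentration). Meanwhile, caption your pictures as showing reduced thioflavin T fluorescence.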